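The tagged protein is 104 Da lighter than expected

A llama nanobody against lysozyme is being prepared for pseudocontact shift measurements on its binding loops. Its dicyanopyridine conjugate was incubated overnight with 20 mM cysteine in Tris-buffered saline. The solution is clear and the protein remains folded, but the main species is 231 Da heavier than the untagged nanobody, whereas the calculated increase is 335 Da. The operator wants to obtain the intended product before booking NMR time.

Most people first blame oxidised cysteine and repeat the overnight incubation with a fresh solution. That leaves the likely cause in place. The mass shows that only one nitrile has condensed, which is typical below 100 mM aminothiol. Rates from related cyanopyridine chemistry are much too optimistic for this tag, and without salt even the first addition may fail.

Correct the two concentrations together. Raise **cysteine to 0.5 M and NaCl to 300 mM**, remembering that ordinary buffered saline supplies only about half that salt. The standard reaction contains 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP at pH 7.5, and takes 30 minutes at 25 °C. Confirm that the missing 104 Da has appeared before lowering the salt or introducing any lanthanoid.

These reducing conditions may open a nanobody's disulfide, so try a small aliquot and check its fold afterwards. Little is known about how the salt effect varies among proteins. If gentler treatment is necessary, vary salt and cysteine separately and monitor the mass over time.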